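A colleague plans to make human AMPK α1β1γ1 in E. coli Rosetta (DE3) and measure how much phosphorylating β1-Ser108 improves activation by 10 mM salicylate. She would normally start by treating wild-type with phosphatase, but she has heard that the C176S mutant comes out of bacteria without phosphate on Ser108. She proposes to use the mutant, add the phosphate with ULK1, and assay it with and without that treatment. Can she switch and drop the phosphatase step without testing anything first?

The switch is workable in this construct and host, but her experiment needs phosphate-free Ser108, so one blot should come first. The contrast between roughly 60% phosphorylation in wild-type and none detectable in C176S comes from separate preparations and measurements.

She should purify both in parallel and probe for pSer108, pThr172 and total β, with CaMKK2-treated wild-type as the positive control. She can expect pSer108 only in wild-type. Should the mutant carry it too, she needs the phosphatase after all.

Untreated C176S will respond poorly to salicylate because the phosphate stabilises the drug pocket. That does not show misfolding, and synergistic activation by A-769662 plus AMP will confirm function. For ULK1 and MgATP, she can try 30 minutes and verify that pSer108 appears without pThr172. Salicylate should then activate more strongly. An S108A control is needed because ULK1 also phosphorylates other sites.

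The mutant is not shown to be better than dephosphorylated wild-type, but she does not need a native activation loop. She should go ahead with C176S once the blot confirms her starting material.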